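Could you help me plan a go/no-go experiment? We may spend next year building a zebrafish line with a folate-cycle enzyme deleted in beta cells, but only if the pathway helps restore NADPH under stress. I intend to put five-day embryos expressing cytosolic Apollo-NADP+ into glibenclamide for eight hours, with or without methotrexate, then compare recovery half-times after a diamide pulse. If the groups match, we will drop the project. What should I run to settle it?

Your design could cancel a good project. Methotrexate given late lowers the recovery plateau in these stressed cells, but eight hours of co-treatment removes that drop, and half-time misses it even with late dosing.

Keep the eight hours of glibenclamide, and add 50 µM methotrexate or vehicle for only the final hour. Record anisotropy through five minutes of baseline, five of 10 mM diamide and ten of washout. Alongside half-time, report the 20-minute value minus the 5-minute value. Count a more negative shift with methotrexate as support for building the line, even if half-times match.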